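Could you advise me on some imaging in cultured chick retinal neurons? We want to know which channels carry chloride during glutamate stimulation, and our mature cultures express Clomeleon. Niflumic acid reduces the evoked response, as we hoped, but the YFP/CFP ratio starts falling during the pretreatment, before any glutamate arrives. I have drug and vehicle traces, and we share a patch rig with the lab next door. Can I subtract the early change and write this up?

Repeat the pretreatment in low external chloride and record its effect on voltage before subtracting anything. That falling ratio may be real chloride entry. A blocker can depolarize a neuron, which draws chloride in through whatever remains open, so subtraction could erase one of the drug's effects.

1. Get a steady baseline in tetrodotoxin and vehicle, add niflumic acid alone, and let the ratio settle.
2. Do the same with gluconate replacing all but about 8 mM of bath chloride. Loss of the shift supports influx, while persistence suggests acidification or optical interference. Check with a pH dye too, because the substitution can move pH.
3. In current clamp, apply drug, glutamate and both. Look for depolarization by the drug alone. If glutamate still reaches the same voltage, weaker excitation cannot explain your reduced response.
4. Use gramicidin patches to confirm that voltage lies positive to the chloride reversal potential, as passive entry requires.

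Report the early shift separately, and measure responses from the new baseline. Direct evidence that voltage causes such shifts is thin, so see whether clamping it prevents yours.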